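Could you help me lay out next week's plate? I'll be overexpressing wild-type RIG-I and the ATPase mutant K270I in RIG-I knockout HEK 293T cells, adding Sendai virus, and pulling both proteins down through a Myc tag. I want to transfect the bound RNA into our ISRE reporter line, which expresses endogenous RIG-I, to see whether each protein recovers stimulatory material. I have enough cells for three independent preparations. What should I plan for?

Plan for both RNAs to stimulate, and use a straightforward equal-mass comparison.

There is a RIG-I mutant that gives abundant but inactive RNA when overexpressed in these infected cells. That is E373Q, which binds ATP but cannot hydrolyze it. Yours is K270I, which is defective in ATP binding, and its RNA from Sendai-infected cells is about as stimulatory as wild type's. An ATPase defect in itself is no reason to expect a silent reporter, so you don't need extra dilution or mixing experiments to explain one.

1. Process wild type, K270I and a tagged GFP control side by side in each of your three preparations.
2. Confirm protein recovery by western blot, then extract and quantify the RNA.
3. Use a 24-well plate with 2.5×10^5 reporter cells per well, and transfect 250 ng of RNA into each.
4. Read after 24 hours and express each signal relative to the GFP pulldown.

You should see both RIG-I samples clearly above background and at similar levels. Average the technical wells within each preparation and compare the constructs as you normally would.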